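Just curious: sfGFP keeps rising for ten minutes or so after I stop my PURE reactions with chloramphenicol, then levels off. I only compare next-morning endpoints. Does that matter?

No, that shouldn't matter for next-morning endpoints. The rise is almost certainly chromophore maturation. Chloramphenicol stops translation quickly, but sfGFP that has already been made still needs several minutes to oxidise and become fluorescent. The plateau suggests your stop is working, and by morning maturation will be long finished, so carry on as you are.

If you ever want a time course, stop an aliquot at each time point and leave them all for 30 to 60 minutes before reading, so the signal reflects how much protein had been made when you stopped it.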